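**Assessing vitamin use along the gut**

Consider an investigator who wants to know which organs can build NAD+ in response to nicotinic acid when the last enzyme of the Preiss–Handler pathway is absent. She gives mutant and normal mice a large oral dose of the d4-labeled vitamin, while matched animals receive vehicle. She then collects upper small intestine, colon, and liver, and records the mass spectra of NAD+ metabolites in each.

An isotope reports the fate of particular atoms, and a precursor can promote synthesis without donating those atoms. Here, nicotinic acid acquires ribose to become NAR, its riboside. BST1 can transfer that ribose to endogenous nicotinamide, leaving the labeled ring behind. The nicotinamide riboside (NR) so formed bypasses the missing enzyme. An organ may thus respond strongly while making almost no labeled NAD+.

The investigator should first measure absolute amounts of M+0 through M+4, corrected for natural isotopes. For each organ and genotype, she estimates the following difference and its confidence interval:

Δtotal = mean total NAD+ after dosing − mean total NAD+ after vehicle

This establishes whether the pool expanded. Repeating the subtraction for each isotopologue then suggests how. A predominantly M+3 gain indicates ring retention. A predominantly M+0 gain supports exchange if labeled NAR and unlabeled NR also accumulate, but otherwise might reflect diminished consumption.

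Each organ needs its own verdict, because BST1's Km for NAR is high, around 2.5 mM. Evidence beyond heavily dosed small intestine is thin, and attributing any response to BST1 requires showing its loss when that enzyme is also absent.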